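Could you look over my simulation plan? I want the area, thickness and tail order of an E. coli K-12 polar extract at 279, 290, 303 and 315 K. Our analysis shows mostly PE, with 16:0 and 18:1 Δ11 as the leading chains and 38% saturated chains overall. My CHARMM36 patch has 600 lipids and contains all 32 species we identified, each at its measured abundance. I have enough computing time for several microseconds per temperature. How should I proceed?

Run the composition you have built, with its native double bonds where they are. It contains every species you identified in the measured proportions, so it already represents the extract as closely as your analysis allows.

Trouble arises when an extract is cut down to a few dominant lipids. Losing the minor chains lets the remainder pack too neatly, particularly at low temperature, and giving every lipid a palmitoyl chain can add excess saturation. In such a model, you would restore the saturated share, even if one lipid then had two kinked tails, and use non-native 18:1 Δ9 for Δ11 to disrupt packing nearer mid-chain. That substitution has a mixed record across labs and should be tested against a complete mixture before use. Your patch retains its minor chains, so there is no loss to offset.

1. Distribute each species as evenly as possible between the leaflets, and randomize the lateral positions separately for each replicate.
2. Add ample water, counterions and your experimental salt concentration.
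3. Minimize and equilibrate at 315 K with semi-isotropic pressure coupling and standard CHARMM36 settings. Then cool copies to the other three temperatures.
4. Begin collecting data once area and thickness stop drifting. Give 279 K several replicates of at least a microsecond, because relaxation is slowest there.
5. Calculate area per lipid as the lateral box area divided by 300. Measure thickness between the phosphate planes, and count the fraction of tail dihedrals that are trans.
6. Plot all three against temperature, with error bars from the replicates. If the cold point leaves the linear trend, inspect the trajectories for ordered patches and extend them.
7. Compare with any scattering or calorimetry available for your extract, since even a complete composition depends on force-field accuracy.

Report the values and slopes as predictions for the measured mixture.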